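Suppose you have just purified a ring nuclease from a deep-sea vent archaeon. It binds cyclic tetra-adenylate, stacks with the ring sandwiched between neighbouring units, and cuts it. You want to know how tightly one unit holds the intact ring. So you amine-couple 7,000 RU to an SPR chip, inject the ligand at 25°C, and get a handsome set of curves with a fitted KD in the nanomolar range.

Which way would you expect that number to err? Most people say it is too tight, because of the sandwich. But the sandwich is the active enzyme. On your crowded chip, neighbours assemble and cut, the fragments drift off, and the software calls that dissociation.

Roughly, you measure koff plus f times kcat, all divided by kon, where f is the fraction of bound ligand in active stacks. When koff is tiny, even a thermophile's sluggish room-temperature cleavage can dominate. Binding can look tens of times weaker, with no visible benefit from stacking.

Here is what you do. First, get a ring that cannot be cut. If the ribose 2′-OH is the nucleophile, choose the fully 2′-fluoro version. Incubate it with enzyme and check by HPLC that it stays whole.

Next, and this matters most, thin out the protein. Make about six surfaces using twofold dilutions from one micromolar to thirty nanomolar. Multiply immobilised RU by ligand mass over protein mass to see whether each will give measurable signal.

Run both ligands over all six. Use single-cycle kinetics, threefold steps from 0.1 to 200 nanomolar, two-minute injections and ten minutes of dissociation. Then plot the 1:1 KD against immobilised RU.

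Does the natural ligand's KD fall as the surface empties, while the analogue's stays flat? That points to turnover. Your answer is the low-density plateau, and the analogue should agree. If you lose signal first, quote an upper bound and offer the analogue as a stand-in, remembering that fluorine may change binding. If both KDs move, look into avidity or mass transport.

Finally, cross-check by tethering through a single biotin on the stacking face opposite the pocket, which should obstruct assembly.

The evidence for this effect is narrow, and on-chip cleavage is inferred, so run these controls instead of borrowing a correction factor. And remember that spacing cannot silence an active monomer or permanent dimer.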